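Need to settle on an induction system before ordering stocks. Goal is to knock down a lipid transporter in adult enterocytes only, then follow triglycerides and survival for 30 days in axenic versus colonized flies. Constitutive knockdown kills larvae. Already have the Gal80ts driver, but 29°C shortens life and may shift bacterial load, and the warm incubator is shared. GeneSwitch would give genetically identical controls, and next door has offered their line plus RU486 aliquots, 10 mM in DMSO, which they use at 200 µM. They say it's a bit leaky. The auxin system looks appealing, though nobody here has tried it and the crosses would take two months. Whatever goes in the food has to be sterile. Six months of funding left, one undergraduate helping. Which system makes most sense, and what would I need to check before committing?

I'd use the Gal80ts driver. It's in hand, adds nothing to sterile food, and leaves time for two cohorts. Thirty days at 29°C is usually workable, and controls at the same temperature account for the faster aging.

Raise crosses at 18°C, allowing about three weeks, and shift adults at three to five days old. Include driver with control RNAi and RNAi-only flies in both microbial conditions, flipping every two days. Before committing, secure incubator space and log its temperature. Then pilot for normal eclosion at 18°C, gut knockdown by qPCR after a week at 29°C, and bacterial load. Start spare driver adults now to check survival to day 30.

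GeneSwitch is the fallback if the incubator is unreliable or controls die too early, but skip those aliquots. Diluting 10 mM to 200 µM gives 2% DMSO, near levels that can kill axenic adults even when conventional flies tolerate them. Make 20 to 25 mM RU486 in ethanol, filter it, add it to cooled sterile food, and match the ethanol in controls, piloting it against plain food in both microbial conditions. Check uninduced knockdown and eclosion, since leakiness could kill your larvae, and feed RU486 to driver-only flies because it can affect metabolism and survival.

Auxin would cost a third of your remaining time. Order two independent RNAi lines now, since they'll work with either driver.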